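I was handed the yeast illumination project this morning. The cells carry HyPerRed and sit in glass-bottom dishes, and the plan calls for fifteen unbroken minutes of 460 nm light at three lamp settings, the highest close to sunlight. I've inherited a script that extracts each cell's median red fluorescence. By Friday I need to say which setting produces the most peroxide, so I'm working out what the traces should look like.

My instinct is to pick whichever dish ends up brightest. But the sensor sits in that blue beam too, and it will bleach. Oxidation can only about double its brightness, whereas the losses mount for all fifteen minutes. I should expect a shoulder of a couple of minutes, then a downward slope, steepest at the top setting. My dimmest dish could hold the most peroxide.

Could I fit a decay and remove it? No, a fit to the active sensor would swallow real signal. I need cells with C199S, the variant that ignores peroxide, imaged identically at all three settings.

I'll have the script divide every cell by its own pre-light value, then divide each sensor cell by the C199S average for that setting and time. If the sensor kept 0.65 and the control 0.50, I'd get 1.3, a relative increase despite the fading, provided both bleach alike. I'll rank the settings on that ratio and show both uncorrected traces alongside it.

The shoulder's length isn't well established, so I'll measure it here.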